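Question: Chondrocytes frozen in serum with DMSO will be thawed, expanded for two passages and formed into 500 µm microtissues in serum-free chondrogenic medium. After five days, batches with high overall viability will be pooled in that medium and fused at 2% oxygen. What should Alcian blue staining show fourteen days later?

Model answer: Overall viability averages a thin exterior with a bulky interior, so it could understate an injury confined to one. That is a danger when intact microtissues are thawed straight into serum-free medium. Their surface cells can die, presumably because protein is withdrawn abruptly, and become persistent pale seams despite a good score.

For this to happen, the assembled tissue must undergo the injury. Here, freezing precedes expansion, and cells killed by thawing are lost during passaging. The microtissues themselves are never frozen and stay in the same medium. Their youth and the low oxygen both favour fusion. Proceed as planned, expecting well-merged tissue with blue staining across the joints.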